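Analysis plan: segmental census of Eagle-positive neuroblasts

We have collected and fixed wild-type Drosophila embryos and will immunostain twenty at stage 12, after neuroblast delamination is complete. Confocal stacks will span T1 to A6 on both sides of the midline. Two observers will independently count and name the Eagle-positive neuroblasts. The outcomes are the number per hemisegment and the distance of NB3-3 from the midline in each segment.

We will stain for Msh alongside Eagle, Engrailed and Deadpan, expecting five Eagle-positive neuroblasts per thoracic hemisegment and four abdominally, including the NB6-4 glioblast. NB3-3 will be defined as the Eagle-positive neuroblast lacking both Engrailed and Msh. Position alone would select the wrong thoracic cell, because the extra, Msh-positive neuroblast, provisionally NB3-4, occupies the expected site and NB3-3 lies immediately lateral to it. Thoracic counts of four will prompt a search for missed or merged cells. As evidence for the fifth cell is limited, we will report how often each observer detects it.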